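An enzymologist would naturally assume that replacing a kinase's ATP-binding lysine kills it. Usually it does. But an unusual member of the DYRK family can keep substantial activity, possibly because its rigid core tolerates the change. Anyone using that mutant as the inactive baseline will underestimate what the normal enzyme does.

The difficulty is a general one. A tiny edit earns a reputation for abolishing something, and the reputation travels to settings where nobody has measured what is left.

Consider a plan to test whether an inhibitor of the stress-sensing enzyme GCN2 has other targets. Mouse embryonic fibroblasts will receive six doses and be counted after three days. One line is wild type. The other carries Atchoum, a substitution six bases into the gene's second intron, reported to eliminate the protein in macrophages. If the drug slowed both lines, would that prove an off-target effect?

The argument requires that one altered letter remove the target entirely, on evidence from a different cell. Like the lysine replacement, this edit leaves nearly everything in place. It lies at a splicing signal, outside the protein's coding sequence, and the cell probably still assembles some usable messages. Here the leftover is protein of unknown activity, so the first check is for its presence. If it works, a perfectly selective drug could slow both lines and be wrongly discarded.

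In fact, Atchoum fibroblasts do make GCN2, whether resting or stressed by ultraviolet light, so the result would not prove a second target. Expect protein from such alleles until your own cells have been tested. Before dosing, blot for total GCN2 in both lines alongside fibroblasts with a validated exon 12 deletion. Then run the six doses on the deletion cells too, and attribute the slowing to another target only if it persists there.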